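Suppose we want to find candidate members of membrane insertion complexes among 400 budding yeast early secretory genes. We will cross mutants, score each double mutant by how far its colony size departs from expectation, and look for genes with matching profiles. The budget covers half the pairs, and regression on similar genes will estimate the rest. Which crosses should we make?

Each score comes from one cross, so our choices set the gaps. In computationally masked yeast secretory data, scattering can win with up to about 40% missing, but from half onward, crossing a random reference panel against every gene can impute better.

With fraction p of genes in the panel, a pair goes unmeasured when both lie outside it. The missing fraction is therefore approximately m = (1 − p)², giving p = 1 − √m, here about 30%.

Because labs' results disagree, mask a similar dense map both ways repeatedly, impute, and correlate predictions with hidden scores. Adopt the panel if it consistently wins.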